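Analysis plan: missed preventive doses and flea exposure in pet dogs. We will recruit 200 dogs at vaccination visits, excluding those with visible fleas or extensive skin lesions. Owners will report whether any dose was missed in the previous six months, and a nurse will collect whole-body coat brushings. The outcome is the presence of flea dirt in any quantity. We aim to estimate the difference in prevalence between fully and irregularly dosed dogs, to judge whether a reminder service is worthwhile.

Such samples are commonly scored from an oil mount alone, which tends to miss those containing only a particle or two. Up to about half of detectable positives could be lost. If fully dosed dogs carry lighter traces, the loss will be unequal and will distort the comparison.

We will therefore halve each dry sample after removing hair and bloody crusts. One half will receive three drops of water on white blotting paper, dry for ten minutes, and be tapped clear and read for reddish halos. The other will be mounted in liquid paraffin and searched completely at ×40 total magnification for dark red, comma-shaped or round particles. Readers will be unaware of dosing history.

A dog is positive if either half is. We will subtract the positive proportion among fully dosed dogs from that among irregularly dosed dogs and give a 95% confidence interval.

Because neither test has an established sensitivity, we will report detected prevalence and tabulate disagreements by group. A secondary analysis will omit paper-only positives with scratched or bleeding skin.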